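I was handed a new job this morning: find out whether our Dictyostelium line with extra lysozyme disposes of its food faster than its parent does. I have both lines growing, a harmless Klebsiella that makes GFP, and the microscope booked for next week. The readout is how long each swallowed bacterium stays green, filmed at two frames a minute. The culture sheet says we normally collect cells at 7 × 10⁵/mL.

What would faster even look like? At that density the parent should finish in six to ten frames, so I could easily miss a real gain. I need a slower parent, and denser growth should stretch its time severalfold. That isn't established for our strain, so I'll first try the parent alone at 0.7, 2, 3.5 and 5 × 10⁶/mL. I'll commit to the lowest density where half the bacteria stay green for 15–20 minutes and the cells still crawl and eat normally. Then I'll collect both lines there, because a more crowded parent would flatter the lysozyme line.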